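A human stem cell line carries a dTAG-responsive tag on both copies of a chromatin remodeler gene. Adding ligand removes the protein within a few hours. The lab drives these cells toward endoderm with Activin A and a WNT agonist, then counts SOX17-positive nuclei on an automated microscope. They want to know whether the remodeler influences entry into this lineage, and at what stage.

Let the cue arrive at time zero, and suppose that the remodeler influences fate until time W. Ligand added at time s clears the protein after a delay D, and chromatin follows after a further lag L. Function is therefore lost at s + D + L.

With simultaneous addition, s = 0, so the earliest response goes unperturbed. If D + L exceeds W, the final count can look normal even though the remodeler matters. Covering the whole decision requires s ≤ −(D + L). A blot measures only D, so rapid clearance cannot justify starting at zero.

It follows that the main arm should receive ligand before the cue and keep it throughout, beside a vehicle control. Try s = −24 hours, checking depletion and retained OCT4 and NANOG at zero. That lead is borrowed from BRG1 in neural induction and needs testing here.

Exposure has two boundaries, so move one at a time. First vary s in daily steps with treatment continuing to fixation. Then hold s at −24 hours and vary washout, measuring protein recovery, which may be slow. Select the shortest exposure that reproduces continuous treatment.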